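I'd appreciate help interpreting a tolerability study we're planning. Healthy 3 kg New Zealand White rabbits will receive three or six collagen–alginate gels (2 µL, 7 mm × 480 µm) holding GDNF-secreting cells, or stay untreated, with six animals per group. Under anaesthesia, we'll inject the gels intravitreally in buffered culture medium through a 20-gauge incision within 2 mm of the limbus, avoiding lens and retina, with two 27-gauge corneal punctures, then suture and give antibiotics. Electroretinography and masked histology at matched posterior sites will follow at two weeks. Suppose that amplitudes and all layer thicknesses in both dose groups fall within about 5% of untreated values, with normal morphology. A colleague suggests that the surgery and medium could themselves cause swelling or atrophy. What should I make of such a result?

I'll imagine that the conclusion of good tolerability turned out to be wrong, and ask how these measurements could have missed it. Your colleague's route would be that surgery or medium caused swelling which concealed thinning caused by the gels. Untreated controls cannot separate those contributions.

For that to happen, though, the swelling would have to match the loss in every affected layer, at both doses, while leaving morphology and electroretinogram amplitudes normal. Oedema does not replace lost nuclei or restore their electrical responses, so I find that very unlikely. Six gels total only 12 µL in roughly 1.5 mL of vitreous, a small amount of buffered medium should dilute and clear well before two weeks, and the corneal punctures help relieve any pressure rise. A sham group would be valuable for assigning blame if damage appeared, but here there is no damage to assign.

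The other route I can see is an injury outside the sampled area, such as a small lesion at the incision or where a gel settles against the inferior retina. Posterior sections could miss it, and a full-field electroretinogram would barely register the loss of a few percent of the retina. That is possible and makes those sites worth inspecting at dissection, but it would not overturn a finding about general retinal toxicity.

I would take the result at face value: three or six gels, together with the surgery and medium used to deliver them, caused no detectable loss of retinal function or change in posterior retinal structure at two weeks. Your colleague's concern does not undermine that reading. I would limit the claim to short-term tolerability in healthy rabbit eyes.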